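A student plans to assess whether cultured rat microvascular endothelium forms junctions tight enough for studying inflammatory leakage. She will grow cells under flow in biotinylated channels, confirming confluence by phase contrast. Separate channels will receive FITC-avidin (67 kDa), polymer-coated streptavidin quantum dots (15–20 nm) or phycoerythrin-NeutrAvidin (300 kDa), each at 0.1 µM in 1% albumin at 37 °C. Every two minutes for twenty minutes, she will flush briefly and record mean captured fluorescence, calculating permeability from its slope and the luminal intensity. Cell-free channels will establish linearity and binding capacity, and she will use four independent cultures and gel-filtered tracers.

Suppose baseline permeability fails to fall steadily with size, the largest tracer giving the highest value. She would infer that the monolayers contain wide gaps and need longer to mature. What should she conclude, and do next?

The useful starting point is what wide gaps would actually do. They would weaken size selectivity, but smaller molecules would still diffuse through them faster. Avidin is roughly 7 nm across, so it should diffuse roughly two to three times faster than the quantum dots. Even bulk flow through holes would tend to equalise the values. Gaps alone therefore explain poorly why the largest tracer comes out highest.

Several technical explanations are already covered. Normalising to luminal intensity should largely cancel brightness differences, gel filtration removes free dye, and the cell-free channels should reveal saturation of the biotin surface. Phase contrast cannot establish junctional tightness, but overlooked holes would still not reverse the order.

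The risk that remains is that mean fluorescence counts everything surviving the flush, whether beneath, inside or on top of the cells. Microvascular endothelium at 37 °C is actively endocytic, and polymer-coated quantum dots can adhere and accumulate in vesicles within twenty minutes. That would give a rising signal resembling permeability without any junction being crossed. The tracers also differ in surface chemistry, with avidin being strongly cationic and liable to bind the glycocalyx, so each could carry a different error. Cell-free channels cannot reveal any of this, and a tight monolayer would be especially affected because its true leak is small.

She should conclude that junctional tightness is still unresolved, and hold off extending the culture. I am fairly confident that gaps alone would not produce this ordering, though less sure that uptake is the cause. I would make two additions at the present culture age. First, she should run each tracer preblocked with free biotin over matched monolayers, to estimate accumulation that is independent of capture. Second, she should take confocal stacks to separate apical and vesicular signal from tracer on the substrate. Longer maturation becomes a reasonable next step if substantial biotin-dependent capture of the large tracers appears beneath the cell borders.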